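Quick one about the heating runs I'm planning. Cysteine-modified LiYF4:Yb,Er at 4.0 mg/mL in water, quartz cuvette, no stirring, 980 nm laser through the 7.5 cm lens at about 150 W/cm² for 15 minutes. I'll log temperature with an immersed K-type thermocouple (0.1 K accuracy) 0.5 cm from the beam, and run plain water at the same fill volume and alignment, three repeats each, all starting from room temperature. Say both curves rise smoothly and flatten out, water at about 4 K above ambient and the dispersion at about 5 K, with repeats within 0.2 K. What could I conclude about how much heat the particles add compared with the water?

Suppose our answer were wrong despite tidy repeats. The first suspect would be the probe, which sits outside the beam and misses the hottest liquid. But heat crosses 0.5 cm of water in roughly three minutes by conduction, and convection helps. At the plateau, we are reading a rise roughly proportional to deposited power, with the same geometry and nearly identical thermal properties in both samples. Position would have to change that proportionality by 25% to explain the gap, which is implausible at 0.4% solids. Nanoparticles also shed their heat to the water almost instantly.

What the blank can't reveal is light scattered by particles onto the thermocouple. A small bead at that distance intercepts under roughly 1% of the scattered light and is well cooled by water, so we would expect far less than 1 K from this. A sudden step on switching the laser would betray it.

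We can therefore conclude that the particles add about 1 K, with a few tenths of uncertainty, to water's 4 K. That is roughly 25% extra heating, or a fifth of the total, so water's own 980 nm absorption dominates. This describes net bulk heating in our geometry, and doesn't give the temperature at the focus.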